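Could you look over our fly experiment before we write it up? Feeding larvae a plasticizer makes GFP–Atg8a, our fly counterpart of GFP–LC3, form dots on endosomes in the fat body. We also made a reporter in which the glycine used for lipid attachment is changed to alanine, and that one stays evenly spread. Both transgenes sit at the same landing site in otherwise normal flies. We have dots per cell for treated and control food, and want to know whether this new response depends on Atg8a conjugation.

The deciding experiment is to cross each reporter into an Atg5-null background. Your present larvae still lipidate native Atg8a, which might outcompete a mutant that could otherwise reach endosomes. A shared landing site does not remove that possibility.

First, verify by immunoblot that null larvae lack lipidated Atg8a, even with lysosomal degradation blocked. Next, give both reporters in both backgrounds control food, plasticizer, or a few hours of starvation. Only the normal reporter in normal larvae should respond to starvation. Subtract each genotype's own control count from its treated count, because nulls accumulate aggregates of Ref(2)P, the fly p62.

If both reporters gain dots on endosomes in nulls, conjugation is unnecessary, whatever your first images showed. Corroborate that by blotting for retained native, unlipidated Atg8a after saponin extraction. If neither responds and the endosomes still form, you have support for dependence. If only the normal reporter responds in nulls, investigate remaining lipidation.

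This concern rests on limited evidence from cultured human cells, so the cross is how you learn whether it applies to flies.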